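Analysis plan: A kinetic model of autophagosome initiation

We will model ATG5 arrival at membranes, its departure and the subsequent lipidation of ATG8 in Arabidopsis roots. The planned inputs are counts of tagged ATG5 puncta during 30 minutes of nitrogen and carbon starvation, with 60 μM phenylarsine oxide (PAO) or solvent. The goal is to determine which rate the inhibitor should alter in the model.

**Main input.** Membrane occupancy will be constrained by fractionating identically treated roots, and puncta will enter as a separate observation. Under this treatment, ATG5 puncta become scarce while ATG5 increases in the crude membrane pellet and its overall level stays constant. Equating counts with occupancy would push the fit toward slower arrival or faster departure, whether or not either occurs.

**Measurement.** Lysates will be cleared by two spins of 15 minutes at 1,600 × g and then centrifuged for 20 minutes at 137,000 × g. We will blot lysate, supernatant and pellet for ATG5, the membrane marker PIP2;7 and the soluble marker UGPase. The pelleted fraction is P/(P + S), where P and S are pellet and supernatant signals corrected for the proportion of each loaded. The lysate will show whether total ATG5 holds steady.

**Acceptance of the pellet signal.** Starved and unstarved roots will each receive PAO or solvent. Half of each lysate will get 1% Triton X-100 ahead of the high-speed spin, with PIP2;7 release confirming that it worked. Signal that requires starvation and is freed by detergent will count as membrane-associated. Signal that survives detergent, or is equally strong without starvation, will not count as recruited. Accepted signal will be assigned to an unspecified membrane, since its presence on tiny stalled precursors is only a conjecture.

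**Lipidation.** We will measure lipidated ATG8 independently in pellets resolved on 13% gels with 6 M urea, locating the band against an atg5 null. Sampling at 30 minutes precedes the loss to degradation seen by 3 hours in untreated wild type. PAO lowers lipidated ATG8 along with ATG8 puncta, but this does not reveal where ATG5 is.

**Model choice.** Only a parallel decline in ATG5 puncta and pellet signal at constant total will justify a model of impaired recruitment or retention. Given the expected disagreement, we will report all three measurements and carry the competing models forward without attributing the block to one rate.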